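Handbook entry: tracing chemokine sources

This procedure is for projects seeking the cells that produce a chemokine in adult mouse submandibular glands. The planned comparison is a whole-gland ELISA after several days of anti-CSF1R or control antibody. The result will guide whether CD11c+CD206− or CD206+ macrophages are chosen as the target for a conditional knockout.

1. Allow for both subsets disappearing. CD11c+CD206− cells are strongly depleted, while labs obtain mixed results for CD206+ cells, so lower chemokine levels need not implicate the former.
2. Before sizing cohorts, try your exact dosing in three or four mice beside matched isotype controls, because published sparing may not transfer.
3. Count each subset with flow beads and in sections, since stable percentages can accompany falling numbers.
4. If both decrease, the ELISA cannot distinguish them. In that case, measure the chemokine in subsets sorted from untreated glands before choosing the knockout.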